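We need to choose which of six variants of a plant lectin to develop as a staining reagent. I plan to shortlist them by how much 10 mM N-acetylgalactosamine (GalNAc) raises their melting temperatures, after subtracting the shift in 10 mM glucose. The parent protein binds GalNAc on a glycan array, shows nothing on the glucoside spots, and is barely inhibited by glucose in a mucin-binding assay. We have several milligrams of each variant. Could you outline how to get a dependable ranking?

Measure whether free glucose binds your lectin before using it as the baseline. Array sugars are usually linked through the anomeric carbon, and mucin competition probes only the mucin-binding sites. A separate pocket that buries the anomeric hydroxyl escapes both, so glucose could bind as well as GalNAc does. Subtracting it would then be expected to shrink your shifts and might reorder the variants. Nobody knows how frequent such pockets are.

1. Run isothermal titration calorimetry on the parent with GalNAc, glucose and several alternative controls. Start near 50 µM protein, with twenty 2 µL injections of 20–50 mM sugar in identical buffer.
2. Subtract the heats from injecting sugar into buffer. Adjust concentrations until the final sugar level is several times the dissociation constant, Kd.
3. Calculate c = n[protein]/Kd, where n is the number of sites. Below about 1, n is poorly determined, so fix it at several reasonable values and confirm that Kd hardly moves.
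4. Rerun flat titrations at another temperature, because binding sometimes yields almost no heat.
5. Express each sugar's IC50 and Kd relative to GalNAc's. Agreement within a few fold fits shared sites, while a far greater IC50 ratio points to separate ones.
6. Investigate any mismatch with a structure of the complex, or repeat the titration with saturating GalNAc in cell and syringe. Independent binding should remain.
7. Pick a control with minimal occupancy, [sugar]/(Kd + [sugar]). At your 10 mM, a Kd of 1 mM fills about nine-tenths of the sites, and even 40 mM fills a fifth.
8. Check that control against buffer for each variant, then rank by melting temperature in GalNAc minus that in the control.

If you cannot access a calorimeter, compare concentration series of several unrelated sugars with buffer alone before subtracting anything, and report glucose's affinity as undetermined.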